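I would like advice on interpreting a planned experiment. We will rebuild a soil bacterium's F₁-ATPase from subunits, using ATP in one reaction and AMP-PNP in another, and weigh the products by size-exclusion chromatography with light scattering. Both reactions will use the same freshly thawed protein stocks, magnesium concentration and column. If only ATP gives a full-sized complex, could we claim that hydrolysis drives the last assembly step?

Most people would first suspect a bad batch of protein, but shared stocks that assemble in ATP would dispose of that.

My concern is that you treat a replacement as differing from the original in only one respect. Molecular functions lean on common supports, so a narrow change often has a wider effect. In bacterially made AMPK, a regulatory kinase, replacing one cysteine also eliminates a phosphate that steadies the drug pocket, possibly by preventing oxidation-driven self-phosphorylation. The cysteine could then seem directly necessary for drug action.

Your analogue prevents hydrolysis, but it also sits at the interfaces that hold the ring together. Any disturbance there would be counted as a need for chemical energy, so your claim would outrun the evidence.

Different analogues can give different assemblies. With one bacterial F₁, AMP-PNP can produce nothing above α₂β₂γε, although ADP and ATPγS support the whole ring. The third αβ pair apparently tolerates less than the first two. Other groups' results are inconsistent, so treat this as a possibility to check in your species.

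Add ADP, ATPγS and nucleotide-free reactions. Use 2 mM each of nucleotide and MgCl₂, match each running buffer to its reaction, and assign the largest complex separately for every ligand. If ADP gives α₃β₃γε, drop the hydrolysis claim.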